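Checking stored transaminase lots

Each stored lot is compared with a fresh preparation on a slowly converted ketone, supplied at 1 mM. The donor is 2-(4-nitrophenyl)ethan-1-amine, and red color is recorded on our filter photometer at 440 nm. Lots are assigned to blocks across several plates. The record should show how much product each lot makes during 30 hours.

The customary routine is to incubate upright and resuspend before reading, but the resulting opaque suspension gives errors of unknown size and direction. Collect the solid on the seal instead.

1. Prepare quadruplicate 200 µL reactions with 10 mM donor. Include blanks and 0.1–1.0 mM pyruvate standards with active enzyme, so each plate has its own calibration.
2. Apply optically clear adhesive PCR film tightly and record a baseline. Test unfamiliar film for leaks and linearity, because only one type has been demonstrated.
3. Shake film side down at 37 °C and 600 rpm. The liquid must touch the adhesive so that precipitate builds a transparent layer there.
4. Read film side up, averaging nine positions per well, if the photometer allows, to smooth out unevenness. Then resume inverted shaking.
5. **Never change the film.** It holds the accumulated signal, so replacement makes later readings too low.
6. Convert blank-corrected readings using the line from standards reacted to completion, which takes about 24 hours. Accept values only up to 1.0 mM, where the quantitative range ends.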